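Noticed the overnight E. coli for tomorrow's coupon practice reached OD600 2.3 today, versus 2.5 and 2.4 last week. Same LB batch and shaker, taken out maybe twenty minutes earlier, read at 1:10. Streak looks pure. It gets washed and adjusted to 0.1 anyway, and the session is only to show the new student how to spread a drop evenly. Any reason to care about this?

No, that's ordinary variation. At 1:10 you're comparing readings of 0.23, 0.24 and 0.25, and a small pipetting or blanking difference could account for that, with or without the twenty minutes. The streak looks pure, and adjusting to 0.1 removes the density difference anyway.

Go ahead as planned. Keep the culture in the fridge, then wash and adjust it tomorrow just before the session. It's worth setting out a few spare coupons so the student can try spreading plain buffer first.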